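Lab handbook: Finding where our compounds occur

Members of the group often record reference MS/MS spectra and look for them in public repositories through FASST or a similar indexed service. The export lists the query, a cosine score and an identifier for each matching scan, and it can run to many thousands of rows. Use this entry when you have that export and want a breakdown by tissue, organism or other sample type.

1. Download every hit's original scan, because the exported score comes from simplified spectra and can greatly overstate agreement. Shelve unretrievable hits, since they cannot be verified.
2. Match unfiltered query and hit peaks one-to-one (0.02 Da at high resolution), so none contributes twice.
3. Calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) from identically scaled intensities. Sum matched peaks above the line and all peaks below, so conflicting fragments count against the hit.
4. Tally only hits exceeding 0.7 with at least three matched ions. Apply this to every row, because occasional mirror plots cannot remove errors in bulk.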